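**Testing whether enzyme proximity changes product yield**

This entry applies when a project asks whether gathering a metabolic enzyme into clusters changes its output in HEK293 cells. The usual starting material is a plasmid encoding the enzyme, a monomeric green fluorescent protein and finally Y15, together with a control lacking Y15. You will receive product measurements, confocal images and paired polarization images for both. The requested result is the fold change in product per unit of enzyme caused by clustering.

These data arise when polarized light excites the fusion and closely packed fluorophores exchange energy, depolarizing the emission. Product is measured whether or not clusters formed, so equal yields could simply mean that you compared two soluble enzymes.

1. **Rebuild any fusion ending in Y15.** Place the tag first, before a glycine linker, or follow it with HA, because it can assemble weakly at the extreme C-terminus.
2. **Compare both layouts with the original at matched expression.** This rule comes from superfolder GFP and may not transfer to your enzyme.
3. **Calculate anisotropy to detect clustering.** Use r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), with background-subtracted parallel and perpendicular intensities and detector correction G. Look for a drop relative to untagged and central-proline controls.
4. **Retain diffuse samples with low r.** Puncta apparently depend on cargo oligomerization, so confirm these samples by pelleting lysates.
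5. **Remeasure product using verified constructs.** Divide their product per unit of enzyme by the proline control's value, since that control carries a similar tag with a disrupted β-strand.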